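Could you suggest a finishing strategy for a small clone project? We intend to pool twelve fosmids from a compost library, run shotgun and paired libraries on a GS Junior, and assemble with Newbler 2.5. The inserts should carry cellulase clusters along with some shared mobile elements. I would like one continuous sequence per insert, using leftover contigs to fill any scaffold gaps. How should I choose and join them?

Choose bridges by local overlaps above 95% identity, even when their tips disagree. In Newbler 2.5 assemblies of mixed Dehalobacter, a repeat's tip often fits only one copy, and your pool gives the same assembler shared repeats. Requiring perfect ends would lose real bridges.

Search each disagreeing tip alone against your contigs. Cut it if it matches another copy's flank and lacks support from reads anchored at your gap. Otherwise keep both paths for PCR to settle. Merge with each overlap written once, and accept fills that match the estimated gap length and have pairs across both junctions.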